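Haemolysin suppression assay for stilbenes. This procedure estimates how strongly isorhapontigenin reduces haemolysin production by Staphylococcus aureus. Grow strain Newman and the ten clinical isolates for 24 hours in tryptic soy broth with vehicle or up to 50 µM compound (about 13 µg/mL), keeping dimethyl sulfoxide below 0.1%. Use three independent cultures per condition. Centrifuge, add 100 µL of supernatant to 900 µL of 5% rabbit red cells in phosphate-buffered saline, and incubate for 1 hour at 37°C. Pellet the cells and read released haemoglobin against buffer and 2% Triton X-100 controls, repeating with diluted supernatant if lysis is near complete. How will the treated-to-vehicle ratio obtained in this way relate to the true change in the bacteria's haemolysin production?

The ratio should be a fair estimate of the change in secreted haemolysin activity, provided that treated and vehicle supernatants are compared at the same dilution, within the range where lysis is roughly proportional to dose. Subtract the buffer reading first. A ratio of 0.3 then indicates roughly a 70% reduction, mainly in alpha-haemolysin, to which rabbit cells are especially sensitive.

Fewer bacteria would also give less lysis, but a several-fold fall would require a similarly large loss of growth. Simple stilbenes of the resveratrol type generally need roughly 100 µg/mL or more to stop S. aureus growing, well above the 13 µg/mL maximum used here. By 24 hours the cultures will also have spent many hours in stationary phase, so a slight delay would leave final densities similar. An optical density reading at harvest will document this.

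Dimethyl sulfoxide below 0.1% is negligible, and the dilution step prevents saturated lysis from hiding a difference. Report each strain's ratio against its own vehicle control, with the spread across the three cultures.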